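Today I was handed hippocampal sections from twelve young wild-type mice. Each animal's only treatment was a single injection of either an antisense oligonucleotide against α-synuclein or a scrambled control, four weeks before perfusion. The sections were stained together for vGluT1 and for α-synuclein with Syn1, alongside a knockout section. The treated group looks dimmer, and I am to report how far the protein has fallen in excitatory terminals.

Can I read dimmer staining as less protein here? Syn1 binds residues 91–99, at the edge of the fibril core. Where α-synuclein is aggregating, that site may become hidden, and I would confirm any loss with an antibody to a distant, C-terminal epitope. But these are young wild-type mice that received only an oligonucleotide. It lowers production of the protein, and nothing here drives aggregation. Syn1 alone will do, so I can use the slides I have.

I will outline terminals on vGluT1 alone, so that faint ones stay in the sample, and measure background-subtracted Syn1 intensity in each. I will also check that terminal density is similar between groups. After averaging within each mouse, I will calculate percent knockdown as 100 × (1 − treated mean / control mean), with mice as the replicates.

If anyone wants a positive fraction too, I will set one threshold from the knockout section and apply it to both groups. Intensity will be my main result, since a count depends on where the cutoff sits.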